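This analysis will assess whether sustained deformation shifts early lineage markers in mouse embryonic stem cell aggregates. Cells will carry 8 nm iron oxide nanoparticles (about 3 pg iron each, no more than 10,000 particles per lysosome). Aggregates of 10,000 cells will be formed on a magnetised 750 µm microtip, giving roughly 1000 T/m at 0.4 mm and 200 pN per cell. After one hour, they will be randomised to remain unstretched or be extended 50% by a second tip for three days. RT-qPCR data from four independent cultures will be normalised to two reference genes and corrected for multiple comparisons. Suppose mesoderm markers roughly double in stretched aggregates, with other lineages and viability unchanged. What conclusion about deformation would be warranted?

I'll follow the iron first. It enters lysosomes, is shared out at division and partly dissolves, but loading precedes randomisation, so its chemistry should be similar in both groups.

The force passes through those lysosomes, so could the second tip signal by tugging on organelles, independently of tissue deformation? I estimate that 3 pg of iron is roughly three million particles. Sharing 200 pN among them gives about 0.7 pN for the fullest lysosome, less than the few piconewtons from one kinesin motor. It would probably need to be several times larger to stand out from ordinary transport, and controls feel a similar tug. The force becomes substantial when summed across the aggregate.

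Next I wonder whether the new shape improves oxygen supply. At constant volume, 50% extension narrows the aggregate by roughly 18%. That modest change could contribute, but seems unlikely to drive a selective doubling with viability unchanged. Finally, extraction pools the RNA, so I lose the distinction between more expressing cells and more transcript per cell.

I would conclude that sustained, magnetically imposed deformation roughly doubles early mesoderm marker expression in these aggregates, without detectably shifting other lineages. That supports a mesodermal bias, leaving stable commitment and the sensing mechanism open.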